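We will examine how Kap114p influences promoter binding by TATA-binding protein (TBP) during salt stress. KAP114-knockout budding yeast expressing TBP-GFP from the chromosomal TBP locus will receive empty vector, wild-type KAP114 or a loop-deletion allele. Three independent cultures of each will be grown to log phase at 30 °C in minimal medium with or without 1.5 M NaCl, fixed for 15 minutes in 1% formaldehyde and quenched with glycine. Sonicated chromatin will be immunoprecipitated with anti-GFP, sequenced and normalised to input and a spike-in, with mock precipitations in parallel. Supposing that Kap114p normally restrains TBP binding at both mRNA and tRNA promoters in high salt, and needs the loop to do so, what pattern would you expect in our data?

Let's first ask whether the GFP tag could distort the comparison. It might alter TBP somewhat, but TBP is essential, and growth with the chromosomal copy tagged shows that the fusion does its basic job. All three strains share it, so it would have to interfere specifically with Kap114p regulation to erase the pattern. We have no particular reason to expect that.

Next, 1.5 M NaCl could alter crosslinking and chromatin recovery, which a spike-in added afterwards would not correct. That makes absolute comparisons between salted and unsalted cultures less secure, but our key comparison is between genotypes fixed in the same medium, where the effect should largely cancel. The spike-in then preserves a widespread rise in binding that scaling to total reads would hide.

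Finally, Kap114p imports TBP, so the knockout might have less of it in the nucleus. That would need to be a large shortfall to outweigh lost restraint. Other importins also carry TBP, and the knockout is viable, so a reversal is unlikely, although we can check the GFP localisation directly.

In high salt, we should therefore see higher normalised TBP occupancy at both mRNA promoters and tRNA genes with empty vector than with wild-type KAP114. The loop deletion should fail to rescue, resembling empty vector, while the mocks stay near background. Without salt, we expect smaller differences if the restraint is mainly induced by stress. The mutants' signal need not exceed their own unstressed level, because salt may lower TBP binding by other routes too.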